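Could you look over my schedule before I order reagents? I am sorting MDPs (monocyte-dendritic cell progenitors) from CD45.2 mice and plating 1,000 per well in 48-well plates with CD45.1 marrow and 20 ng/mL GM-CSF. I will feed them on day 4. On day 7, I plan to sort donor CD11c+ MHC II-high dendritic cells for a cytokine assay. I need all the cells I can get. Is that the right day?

A hasty harvest would understate the yield if you were starting from granulocyte-monocyte progenitors. Their dendritic cells peak after the second week in GM-CSF, which calls for a three-week culture. You are plating MDPs, however, and their dendritic cells peak by about day 7, so your schedule is right.

Feed on day 4 as planned. On day 7, recover the floating and loosely attached cells with gentle pipetting, then sort the live CD45.2+ CD11c+ MHC II-high population for your assay. You have no reason to extend the culture.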